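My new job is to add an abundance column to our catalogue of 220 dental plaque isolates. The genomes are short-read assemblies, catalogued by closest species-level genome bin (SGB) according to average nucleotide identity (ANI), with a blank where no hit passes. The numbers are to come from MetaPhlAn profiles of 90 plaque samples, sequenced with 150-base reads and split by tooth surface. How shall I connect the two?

Both files have an SGB column, which makes a direct merge inviting. But those columns are filled in by different tests. Two tests can use identical vocabulary and still draw their boundaries differently, so equal labels don't guarantee equal organisms.

The catalogue asks which reference a genome most resembles overall. The profiler asks whose marker genes it carries. Wherever those answers differ, I'd enter a zero or someone else's abundance, and we might dismiss a major plaque resident as a culturing curiosity. The blanks would get no value at all.

For gut bacteria, the two answers can differ for an entire bin, even on the same database release. I don't know that this happens in plaque, or how often, so I'll measure it.

First I'll confirm that the ANI labels come from the profiles' release. With only 220 genomes there's no need to subsample. I'll make 150-base reads from each with ART, at tenfold coverage, and feed them separately to MetaPhlAn, configured exactly as for the plaque samples. If the direct merge is sound, the two labels should agree throughout. Any bin that moves as a block will take the profiler's label, and any that scatters I'll assign one genome at a time. The blanks get the profiler's call where there is one. I'll keep both labels in the catalogue, mark undetectable isolates as unknown, and fill the new column using the final identifiers exactly as printed.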